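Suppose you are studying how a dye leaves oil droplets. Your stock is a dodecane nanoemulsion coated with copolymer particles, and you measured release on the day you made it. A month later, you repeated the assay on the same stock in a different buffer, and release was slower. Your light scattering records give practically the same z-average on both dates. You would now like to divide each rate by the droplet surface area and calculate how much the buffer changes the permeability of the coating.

Those two diameters came from fluctuations in light scattered by droplets of every size at once, which the software reduced to a single average. Meanwhile, dodecane had a month to pass through the water from small droplets to large ones. This is Ostwald ripening, and the z-average can sit still while it reshapes the distribution. We do not know exactly why, and the evidence covers only a few similar emulsions.

Now consider your calculation. Large droplets offer less surface per volume of oil, so you could be blaming the buffer for an effect of storage. You need the distributions first.

Begin with the polydispersities in your old files. A clear increase indicates broadening and undermines the assumption of equal area. If you saved only z-averages, the coarsening is undetermined, and no correction factor will recover it.

Next, remake the stock and follow it weekly from day zero by analytical centrifugation, which sorts droplets by size before detection. Try 1% v/v droplets in 2 mm cells, stepping from 500 to 4000 rpm. Each creaming velocity v gives a diameter d = √[18ηv/(Δρa)], with η the aqueous viscosity, Δρ the density difference and a the centrifugal acceleration. The oil's density, 0.75 g/cm³, will do for relative changes, but it omits the denser shell and will bias any absolute area.

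Then comes the decisive step. Superimpose the volume-weighted cumulative curves and record their means, standard deviations and any coarse tail or second population. Watch the width especially, and ask whether its change exceeds the variation among replicates. Look for big droplets under the microscope too, and age a squalane version at room temperature. That oil is so insoluble that it should hardly ripen.

If the distribution moves, your original comparison confounds buffer with age. Test both buffers on portions of one fresh stock, so that they start with the same area.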